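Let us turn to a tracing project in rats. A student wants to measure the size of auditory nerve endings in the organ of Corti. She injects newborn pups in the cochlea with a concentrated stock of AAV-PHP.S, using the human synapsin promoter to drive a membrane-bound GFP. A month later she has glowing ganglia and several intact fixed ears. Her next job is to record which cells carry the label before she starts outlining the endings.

A concentrated dose in a newborn cochlea should catch your attention. In gerbils, this capsid and promoter can label most inner hair cells as well, so her green outlines might include hair cell membrane. Whether rats behave similarly is something she must check. Thin sections along the modiolus show too few hair cells to tell. She should cut perpendicular to it, at roughly 220 µm, keeping hair cell rows and their neurons together. After staining for GFP, calretinin and parvalbumin, she can clear the slices and count the labelled share of both populations by confocal microscopy.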